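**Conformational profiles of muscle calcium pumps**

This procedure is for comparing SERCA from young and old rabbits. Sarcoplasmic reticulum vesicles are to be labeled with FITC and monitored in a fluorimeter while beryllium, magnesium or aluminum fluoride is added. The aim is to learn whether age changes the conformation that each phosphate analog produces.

1. Validate aluminum fluoride before comparing animals. At 1 mM AlCl₃ with 4 mM NaF, it strongly dims FITC-labeled gastric H⁺,K⁺-ATPase, a suspected artifact, whereas the other analogs shift that signal by only about 8%. SERCA may or may not behave similarly.

2. Add your working mixture to native labeled vesicles, denatured labeled vesicles and free dye, all at the same pH. The last two contain no working pump, so dimming in either counts as interference. Include both, as free dye alone might miss it.

3. Compare the native signal with inhibition across doses and times, since inhibition by itself does not validate a trace. Use p-nitrophenyl phosphate, because FITC blocks ATP binding.

4. Compare beryllium and magnesium fluoride with phosphorylation by Mg²⁺ and phosphate in calcium-free buffer, which supplies a true E2P reference.

5. Admit aluminum fluoride to the age comparison only if both controls are steady and fluorescence follows inhibition. Otherwise, profile the animals with the other ligands and examine the aluminum state structurally.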